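Materials sold under one name can differ in ways that nobody specifies, and results then follow the bottle. I met this twice in today's reading. Fluorescent gold clusters come out a little dimmer when grown in defatted albumin. The fatty acids in ordinary albumin brighten them, probably by making their surroundings stiffer or less polar, so the extra cleaning costs light.

Then there is alpha-1-antitrypsin. Fluid from blood cells treated with some commercial preparations suppresses an inflammatory signal, while other preparations do almost nothing at the same concentration. The difference is probably a sulfur group freed during manufacture. In neither case does matching the protein match the activity.

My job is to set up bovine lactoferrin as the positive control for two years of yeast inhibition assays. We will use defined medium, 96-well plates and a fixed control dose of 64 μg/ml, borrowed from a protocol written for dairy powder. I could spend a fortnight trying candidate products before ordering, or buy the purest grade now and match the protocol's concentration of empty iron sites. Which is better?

The second option carries a dose between sources on the strength of one matched number. Empty sites would be my version of equal antitrypsin concentration, and the purest grade my defatted albumin. What I might lose is lactoferrin fragments. My control could then fail to inhibit, and I would discard perfectly good runs.

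The reading only tells me where to look. The size is a fact about lactoferrin, known from few products: largely intact material can stay about 16-fold weaker than fragment-rich powder, even stripped to lower iron saturation. Fragments are the probable reason, even though the powder stays active after dialysis and fails when loaded with iron. And I have no established additive to put back, as the albumin users do.

I'll take the fortnight. Each candidate goes on a gel at 2 and 100 μg per lane, where I'll look for extra material near 15, 20–30 and 50–60 kDa. I'll titrate untreated, depleted and loaded portions to 1,024 μg/ml, remeasuring protein after dialysis, so that iron and source can be told apart. Then I'll order two years' supply of a lot that inhibits comfortably below our control dose.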